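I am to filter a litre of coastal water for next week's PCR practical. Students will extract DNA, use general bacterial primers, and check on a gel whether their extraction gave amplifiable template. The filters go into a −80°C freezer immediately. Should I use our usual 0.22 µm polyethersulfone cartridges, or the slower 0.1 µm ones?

Degradation over the week is the obvious worry, but immediate freezing deals with it.

I will be keeping one fraction and pouring away another, which misleads when the loss is selective and the remainder must represent the whole. That loss will happen: roughly a tenth of coastal prokaryotes pass the usual membrane, and they are smaller and taxonomically different from those caught. A community survey would undercount them.

But the students only ask whether their extract amplifies. Any retained bacteria can supply the template, and about nine-tenths of the cells in a litre is ample. Nobody will infer totals or proportions from the band. I will use the usual 0.22 µm cartridges, discard the filtrate and freeze them as planned.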